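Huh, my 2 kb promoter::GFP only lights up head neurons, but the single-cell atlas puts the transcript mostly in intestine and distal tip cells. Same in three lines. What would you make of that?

Most likely your 2 kb lacks the intestinal and distal tip cell enhancers. Three matching lines point to the construct rather than a quirk of one array. I'd consider these in order:

1. The missing elements lie further upstream, in introns or downstream. Synthetic introns in GFP won't replace them. Check for conservation and open chromatin, especially in a large first intron, then try a longer fragment or a fosmid reporter. To test the introns without recloning, co-inject them all as PCR fragments, each at 2 to 6 ng/µl, with your linear reporter so they can join the same array. This may not work for every gene, so if those tissues stay dark, use the fosmid.
2. You cloned the promoter of just one isoform, or the gene is downstream in an operon. Most atlas data can't distinguish start sites, so check the gene model and reclone from the appropriate one.
3. The atlas assignment is weak. Look at the fraction of cells expressing it, and compare animals at the stage sampled.

The head signal could be real or ectopic, as short promoters often misexpress in neurons. CeNGEN is a quick way to check. Also compare the intestine with nontransgenic siblings, since gut autofluorescence can hide faint GFP.

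After those checks, smFISH is the most direct test of where the transcript is. For a reporter you'll keep using, I'd knock SL2::GFP::H2B in just after the endogenous stop codon, which preserves the regulatory context and concentrates weak signal in nuclei. Until then, describe your pattern as the activity of that 2 kb fragment.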